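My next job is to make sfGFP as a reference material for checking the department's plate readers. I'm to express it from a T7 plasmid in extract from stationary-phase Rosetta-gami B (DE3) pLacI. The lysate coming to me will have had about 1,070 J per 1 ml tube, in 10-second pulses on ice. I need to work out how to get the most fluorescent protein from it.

I should give the clarified lysate a run-off: 37°C for an hour, then 12,000 RCF for 10 minutes at 4°C, keeping the supernatant. My instinct would be to keep such heavily sonicated material cold and freeze it quickly, but over-sonicated extract makes more protein after this treatment. I won't count on a complete rescue. Would asking for 540 J/ml spare me the step? It generally would, but sfGFP in Rosetta-gami benefits from run-off at that energy too. I'll book the incubator and treat the whole batch before freezing.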